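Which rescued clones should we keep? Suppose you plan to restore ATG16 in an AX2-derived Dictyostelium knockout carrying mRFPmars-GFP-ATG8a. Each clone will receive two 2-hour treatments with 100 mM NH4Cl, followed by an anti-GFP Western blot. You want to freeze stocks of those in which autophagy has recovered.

Judge recovery by the joined RFP-GFP band near 54 kDa. These conditions give no detectable free GFP, so the usual readout would make every rescue look like a failure. Loss of ATG16 or ATG12 does lower the joined product. Run the clones beside identically treated wild type and the parent knockout, checking that reporter expression is similar. The fragment probably arises in autolysosomes, although cutting elsewhere or during lysis could contribute. Freeze the clones whose joined band reproducibly returns toward the wild-type level.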